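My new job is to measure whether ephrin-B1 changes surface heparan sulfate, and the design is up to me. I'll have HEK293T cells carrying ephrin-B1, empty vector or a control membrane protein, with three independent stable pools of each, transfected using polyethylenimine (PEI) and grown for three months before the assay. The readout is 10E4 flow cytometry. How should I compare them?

Clonal quirks would be the standard objection, but these are independent pools.

The cells have all met a reagent that acts on my readout, and a protein that opposes such a reagent can mimic an increase. Shortly after PEI treatment, control cells are short of surface heparan sulfate, and ephrin-B1 probably looks high because it retains more.

For that to fool me, the controls must still be depleted on staining day. Surface proteoglycans turn over within hours, and three months of division will have diluted the PEI away.

The ordinary comparison will do. I'll grow all nine pools to similar density, lift them together without trypsin, and compare background-subtracted medians, counting each pool as one replicate.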